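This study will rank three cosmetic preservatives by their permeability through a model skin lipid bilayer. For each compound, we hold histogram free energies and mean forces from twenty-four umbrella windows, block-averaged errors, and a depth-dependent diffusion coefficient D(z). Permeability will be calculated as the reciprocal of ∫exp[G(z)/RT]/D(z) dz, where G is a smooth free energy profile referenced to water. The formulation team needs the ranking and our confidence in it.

Permeability depends exponentially on G, so a spurious peak could reverse the ranking. We will therefore fit each profile with a Gaussian process whose noise is inferred alongside its kernel. Block errors exclude kernel mismatch, and imposing them can collapse the length scale and create such peaks.

The covariance will be K + blockdiag(σf²I, σd²I), where K is the squared exponential covariance of values and derivatives, σf is shared by histogram energies, and σd is shared by forces. After marginalizing window offsets, we will combine the leave-one-out log predictive score with broad normal priors on the logarithms of both noises, the amplitude and the length scale. Four dispersed No-U-Turn chains will each run 500 warmup steps and 1,000 draws. We will require R̂ below 1.01 and effective sample sizes above 200.

Each draw will supply one sampled conditional profile and hence one permeability. We will report how often each ranking occurs.

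Validation of this approach is limited, so we will confirm that removing windows widens the intervals. They may still be too narrow, and with sparse windows a zero prior mean lowers barriers, inflating permeability.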